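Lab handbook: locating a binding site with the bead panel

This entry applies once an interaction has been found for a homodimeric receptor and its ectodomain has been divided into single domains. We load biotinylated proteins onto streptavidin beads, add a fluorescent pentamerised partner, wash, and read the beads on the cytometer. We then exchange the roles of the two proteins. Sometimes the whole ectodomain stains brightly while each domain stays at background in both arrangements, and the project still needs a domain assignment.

1. Postpone cloning forced dimers. Splitting may break the dimer, pentamers need not restore it, and washing can remove complexes.
2. Immobilise every domain, including negatives, for surface plasmon resonance. A blank fragment can bind there with nearly intact affinity.
3. Include equimolar tag-only and whole-ectodomain surfaces to provide background and a benchmark.
4. Inject freshly gel-filtered monomeric partner at 0.1 to 10 times the intact KD. Specific, saturable binding with similar affinity locates the main site.
5. If nothing binds, check folding and oligomeric state before trying pairs or dimers. Evidence for recovery is thin, so expect some failures.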